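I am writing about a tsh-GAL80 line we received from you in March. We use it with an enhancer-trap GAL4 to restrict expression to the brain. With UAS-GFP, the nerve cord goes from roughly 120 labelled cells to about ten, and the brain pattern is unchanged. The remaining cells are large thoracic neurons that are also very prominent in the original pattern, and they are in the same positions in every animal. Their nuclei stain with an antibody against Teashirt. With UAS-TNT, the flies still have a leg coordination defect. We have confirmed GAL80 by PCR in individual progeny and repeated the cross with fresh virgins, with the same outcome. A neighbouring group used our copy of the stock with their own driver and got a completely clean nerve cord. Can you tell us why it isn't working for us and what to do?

Most likely, your driver makes more GAL4 in those prominent neurons than the GAL80 can block. The stock is evidently working. Less likely, the transgene misses these cells despite their Teashirt staining.

- To distinguish these, compare their GFP with and without GAL80 at identical, unsaturated settings. Dimming indicates too little GAL80, while no change suggests little or none.
- If they dim, add tsh-LexA driving LexAop-GAL80, which amplifies expression. Making tsh-GAL80 homozygous is unlikely to give healthy flies.
- If they don't, or that fails, use brain-restricted Otd-FLP with an FRT-stop-FRT UAS-TNT, first checking that it covers your brain cells.

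TNT works at low levels, so verify clearance with anti-GFP staining. If the defect survives a clean cord, look for labelled descending or leg sensory neurons.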